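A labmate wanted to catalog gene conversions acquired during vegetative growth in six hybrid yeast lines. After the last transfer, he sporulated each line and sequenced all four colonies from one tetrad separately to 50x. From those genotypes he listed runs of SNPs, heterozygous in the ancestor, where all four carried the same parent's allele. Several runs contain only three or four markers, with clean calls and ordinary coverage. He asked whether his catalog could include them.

Keep the short runs in the catalog and proceed as planned. Tracts with only a few markers are doubtful when they have been inferred from reads of a diploid. There, a shared alignment error can hide one allele at several neighboring sites, making a heterozygous stretch look homozygous. That is the reason for asking such calls to have about ten SNPs or independent support.

His genotypes, however, come from the four haploid products of a meiosis. Each has a single allele at each site, so the caller never has to detect a second one in a mixture. Had the line remained heterozygous, the markers would have segregated 2:2, or occasionally 3:1 after meiotic conversion. They segregate 4:0, which is the very evidence one would seek to confirm a doubtful diploid call. Imposing a ten-marker minimum would discard supported tracts.

He can report each tract with its coordinates, parental origin and marker count, showing the short ones as their own class. As usual, he should mention that conversions falling entirely between markers cannot be seen.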